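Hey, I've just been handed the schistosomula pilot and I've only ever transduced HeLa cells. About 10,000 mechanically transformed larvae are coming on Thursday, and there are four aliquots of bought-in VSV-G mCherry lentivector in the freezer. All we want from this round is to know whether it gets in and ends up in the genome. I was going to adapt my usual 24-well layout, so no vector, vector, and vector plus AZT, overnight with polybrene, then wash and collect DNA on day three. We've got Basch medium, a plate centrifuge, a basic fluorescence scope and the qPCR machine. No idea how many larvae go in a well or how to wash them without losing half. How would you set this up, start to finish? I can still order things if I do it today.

Keep your layout, but swap the AZT group for heat-inactivated vector. In intact schistosomula, AZT and even nevirapine can leave the vector signal unchanged, making a successful pilot look like a failure. Add a junction PCR, because vector qPCR alone can't show integration. Today, order Benzonase, a small-sample DNA kit, and primers for mCherry, a single-copy worm gene, the LTR (nested, facing outward) and the SR1 and SR2 retrotransposons.

On Thursday, plate triplicates of about 1,000 larvae in 500 µL Basch with antibiotics at 37 °C and 5% CO2. Treat three pooled vector aliquots with Benzonase (50 U/mL with magnesium, 30 minutes, 37 °C) to reduce plasmid carryover. Heat half at 65 °C for two hours and cool it, keeping the rest on ice, then divide each half among three wells. Add 8 µg/mL polybrene throughout and leave overnight.

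Wash three times in BSA-rinsed tubes, spinning at 200 g for two minutes and leaving 100 µL behind. Pre-wet tips, and check supernatants for larvae before discarding. Replate in fresh medium.

On day three, check viability, wash and extract with proteinase K. Don't rely on fluorescence, as larvae autofluoresce. Normalised vector signal well above the heated group supports entry and reverse transcription, while signal that survives heating suggests plasmid carryover. For integration, run LTR-to-retrotransposon PCR on all groups, then nest, including an LTR-primer-only control, and clone and Sanger sequence the products. Look for the LTR's terminal CA joined directly to worm DNA, and pick plenty of clones, as these may be a minority. If signal is weak, use the last aliquot on fresh larvae in a smaller volume.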